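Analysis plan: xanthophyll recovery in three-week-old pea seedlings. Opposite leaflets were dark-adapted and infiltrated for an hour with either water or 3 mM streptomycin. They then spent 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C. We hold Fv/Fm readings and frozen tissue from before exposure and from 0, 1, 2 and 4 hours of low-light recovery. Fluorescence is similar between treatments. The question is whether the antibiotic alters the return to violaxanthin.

Our primary endpoint will be the decline in de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z), using HPLC values for zeaxanthin, antheraxanthin and violaxanthin. Neither similar fluorescence nor the epoxidase's nuclear origin answers the question, since streptomycin can slow epoxidation, apparently indirectly, without worsening photoinhibition.

Comparable maxima followed by higher values in treated leaflets will count as evidence of slowing. The anticipated difference, around ten percentage points, is tentative. A paired confidence interval covering both zero and ten will therefore be reported as inconclusive.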